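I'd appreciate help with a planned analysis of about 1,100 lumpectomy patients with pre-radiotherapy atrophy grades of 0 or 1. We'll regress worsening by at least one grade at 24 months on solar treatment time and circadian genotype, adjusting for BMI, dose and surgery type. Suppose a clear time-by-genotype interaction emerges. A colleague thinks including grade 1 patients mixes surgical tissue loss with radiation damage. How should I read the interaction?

Let's start with what counts as an event. A patient at grade 0 must reach at least grade 1, and a patient at grade 1 must reach at least grade 2. Because we grade after surgery and before radiotherapy, the tissue the surgeon removed is already in the starting score. Your colleague is right that surgical scars can keep contracting, and that the two steps on the scale may not be equally easy to cross.

What would it take for that to manufacture our interaction? Surgical change would have to vary with treatment time differently in each genotype, even after adjustment for surgery type, BMI and dose. Neither surgeons nor schedulers ordinarily know the genotype, so a pattern that strong is unlikely. Residual surgical change should mostly add noise or shift the overall rate of worsening. We can include baseline grade as a covariate, whereas dropping the grade 1 patients would cost precision for little gain.

We might also ask whether treatment time stands in for hospital, if several contributed, since scheduling, grading and ancestry can all vary by site. But a hospital that treats late and grades harshly would mainly create an apparent effect of time. To create an interaction, its excess would have to fall disproportionately on one genotype. That is a much narrower possibility, and a term for centre is a reasonable precaution.

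So we can read the interaction as evidence that the association between treatment time and worsening atrophy after radiotherapy differs by circadian genotype, consistent with the body clock influencing the tissue's response. We should keep the grade 1 patients and plot predicted risk against solar time for each genotype, over the hours actually sampled. Since appointments weren't randomised, the benefit of scheduling by genotype would remain a prediction to test.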